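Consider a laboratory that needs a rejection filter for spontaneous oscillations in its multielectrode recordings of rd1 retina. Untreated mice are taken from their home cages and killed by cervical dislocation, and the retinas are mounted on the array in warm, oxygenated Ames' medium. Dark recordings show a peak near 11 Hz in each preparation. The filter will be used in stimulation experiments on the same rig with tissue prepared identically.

The rd1 rhythm comes from a retinal circuit that anaesthetics can alter. In living mice, urethane slows it to about 7-8 Hz and narrows its peak, whereas ketamine/xylazine gives a broad 10-15 Hz peak. These retinas received no anaesthetic, so that concern does not apply, and the spectra can be used as recorded. Fit log power with an aperiodic background plus a Gaussian, taking the mean as the centre and 2.355 standard deviations as the width. Set the filter from the medians across animals, widened to cover the spread of centres.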